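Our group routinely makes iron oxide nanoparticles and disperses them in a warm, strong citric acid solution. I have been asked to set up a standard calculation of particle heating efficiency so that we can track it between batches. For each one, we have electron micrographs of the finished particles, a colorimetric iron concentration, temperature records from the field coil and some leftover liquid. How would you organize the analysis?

Your iron readings and temperature records arise from different populations. As warm citric acid coats the particles, it also eats into them, releasing complexes and paramagnetic pieces smaller than about 3 nm. Colorimetry counts everything, whereas nearly all the heat comes from surviving cores, often only about half the iron. Dividing by total iron would confuse heavier etching with poorer particles.

Build the routine around spontaneous magnetization. Seal and freeze a known volume of each leftover liquid, and measure its moment up to about 5 T. Correct for water and holder, fit the linear high-field data, and read the intercept m₀ at zero field.

The magnetic oxide concentration is c = m₀/(σ × aliquot volume). Choose the bare-core specific magnetization σ to suit your micrographs, about 50 A·m²/kg for 7–8 nm. Specific loss power is then corrected heating power divided by (c × heated volume), with the mass in grams.

Log σ, the field settings and the magnetic fraction, 0.70c/(total iron concentration), which should approach one in a citrate-free control. Etching varies with preparation, so never carry one batch's fraction over to another.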